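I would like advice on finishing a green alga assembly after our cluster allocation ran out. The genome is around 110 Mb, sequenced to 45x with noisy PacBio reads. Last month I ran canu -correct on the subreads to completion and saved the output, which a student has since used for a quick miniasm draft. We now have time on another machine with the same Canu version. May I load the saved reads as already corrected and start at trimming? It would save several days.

You can start at trimming. Skipping correction is risky when the reads come from a different corrector, as with CONSENT, whose output can give a badly fragmented and incomplete Canu assembly at this genome size. Your file came from canu -correct. Canu has therefore already corrected the raw subreads itself, and you are simply running its normal stages in separate jobs. Repeating the first stage would spend those days for no benefit.

1. Copy the corrected file to the new machine and compare checksums to make sure it arrived intact.
2. Run canu -trim with genomeSize=110m, declaring the input as corrected PacBio reads in the syntax for your version.
3. Run canu -assemble on the trimmed output, keeping the same genome size and the default error rates.
4. Polish the contigs using the original subreads.
5. Make the usual checks of contiguity and base accuracy, and compare both total length and length in contigs over 50 kb with the expected 110 Mb.

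The student's miniasm run does not alter the saved reads, so it has no bearing on this plan.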